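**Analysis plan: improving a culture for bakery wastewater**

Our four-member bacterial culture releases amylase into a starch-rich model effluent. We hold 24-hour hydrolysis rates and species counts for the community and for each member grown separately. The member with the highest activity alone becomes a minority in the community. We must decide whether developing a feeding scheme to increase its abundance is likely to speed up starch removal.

**Rationale.** The decision turns on whether extra cells would yield extra enzyme. Projecting from activity per cell assumes that they would. If this member is already on an activity plateau, that projection understates its present contribution and promises a false gain.

**Calibration.** We will culture each member alone across final densities covering its community, monoculture and proposed abundances, holding starch and harvest time constant. We will verify dilution-corrected additivity of supernatant rates. Because saturation is not established for these organisms, we will compare proportional fits with V(n) = un/(K + n), where u is maximal activity and K is the density giving half of it.

**Validation.** Curves will be summed at community counts (P) and monoculture counts (S). We will report P − S as the population effect and observed activity minus P as the apparent secretion effect, with propagated errors. The unweighted total of measured monoculture rates will serve as the benchmark.

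**Decision.** The projected gain is V(target) − V(current), less predicted losses from displaced partners. We will not pursue enrichment if current density is already far above K. A large unexplained remainder will make any projection provisional.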